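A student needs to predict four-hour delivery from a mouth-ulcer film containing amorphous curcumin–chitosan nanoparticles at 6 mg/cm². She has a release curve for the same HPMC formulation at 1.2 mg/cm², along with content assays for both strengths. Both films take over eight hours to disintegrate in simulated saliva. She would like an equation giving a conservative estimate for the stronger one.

The gel outlasts the test, so dissolved curcumin can accumulate inside it. Mass balance gives released = loaded − undissolved − dissolved within the gel − precipitated.

Square-root scaling predicts √5 times the released mass but omits precipitation. If extra loading triggers precipitation, dissolved concentration drops and outward diffusion slows. Released mass can therefore fall below its old value, which provides no floor.

She must measure concentration × volume ÷ area at both loadings. If it falls, she should choose a faster-disintegrating matrix before adjusting plasticizers or additives. Precipitation is inferred, so she should also examine spent films by X-ray diffraction.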